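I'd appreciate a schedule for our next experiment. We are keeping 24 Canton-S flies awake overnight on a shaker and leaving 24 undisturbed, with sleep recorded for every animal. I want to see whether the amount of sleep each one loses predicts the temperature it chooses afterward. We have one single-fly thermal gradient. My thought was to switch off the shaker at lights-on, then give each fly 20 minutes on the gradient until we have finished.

Cut each trial to three minutes and take a single reading. Flies tested alone have settled by then, and waiting 10–20 minutes gives much the same value.

Your schedule needs 16 hours before handling. Preference rises during the light period, and about two hours of recovery sleep can erase the warm shift from deprivation, so the queue could hide your effect.

Set the runway to 18–30°C and let it equilibrate for ten minutes. Introduce one fly, leave it undisturbed for three minutes, and measure the temperature where it sits. Retrieve it and recheck the gradient. You need no tracking.

With two minutes of handling, 120 ÷ (3 + 2) gives 24 flies in two hours. Run two cohorts on separate days in the same window, alternating deprived flies and controls. Stagger removal from the shaker so that everyone has the same brief recovery.

The timing rests on little data, so first compare 3, 10 and 20 minutes with about a dozen flies each. Extend trials only if the drift matters against an expected 1–2°C shift.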